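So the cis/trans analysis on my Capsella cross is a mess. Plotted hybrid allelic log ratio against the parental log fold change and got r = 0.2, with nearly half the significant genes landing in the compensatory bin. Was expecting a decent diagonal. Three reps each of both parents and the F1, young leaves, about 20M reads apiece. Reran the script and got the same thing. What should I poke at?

Poke at the F1 allele counts first, because noisy or biased ratios would explain both symptoms. Trans is estimated as the parental difference minus the hybrid ratio, so any error in that ratio appears as a cis effect with an opposing trans effect, which gets labelled compensatory.

The quickest diagnostic is a histogram of allelic ratios for each F1, which should centre on 50%. A consistent lean towards the reference suggests mapping bias, which you can fix with WASP filtering or alignment to both parental genomes. Spikes at 0 or 100% suggest bad SNPs, so keep only sites where the actual parents are homozygous for different alleles, especially if one is the outcrossing C. grandiflora. A sample that is almost entirely maternal is probably a self and should go. Run a PCA of all nine libraries too, to catch swaps or an odd parental replicate.

If those look fine, suspect counting noise, since only a fraction of your 20M reads cover informative SNPs. Sum to gene level, counting each fragment once, and replot at minimums of 20, 50 and 100 informative reads per replicate. If r climbs, filter accordingly. Test with a beta-binomial model across replicates, as a binomial on pooled counts badly overcalls imbalance. Then estimate cis from one F1 replicate and trans using the others, rotating through them. That removes the shared sampling error, though not mapping bias.

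For a check of the whole pipeline, mix equal numbers of reads from the two parents and run them as a mock hybrid. Its allelic ratios should closely track the parental fold changes, and if they don't, the fault is in mapping, counting or allele assignment. Make sure alleles are labelled by parent rather than as reference and alternate.

Should the mock pass and your F1 replicates agree well, the weak diagonal may reflect real trans effects, including parents at different developmental stages. In that case I'd regrow five or six of each, randomised, stage matched and harvested together.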